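Staining for two identity markers is meant to show whether pancreatic progenitors grown from stem cells are ready to become insulin-making cells. Yet well-stained batches can yield very few, possibly because the cells are partly patterned as intestine. Passing an early checkpoint says little about requirements that come afterwards.

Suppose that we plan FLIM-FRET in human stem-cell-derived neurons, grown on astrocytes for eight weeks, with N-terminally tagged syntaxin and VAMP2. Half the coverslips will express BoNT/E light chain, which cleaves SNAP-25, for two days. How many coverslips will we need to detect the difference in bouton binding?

The sample size depends on how far an early sign, proximity, falls when a later function, fusion, is removed. Such signs can outlast the function. Two neighbouring SNAREs resemble the two markers, and release resembles insulin production. Assuming a fall to zero would probably exaggerate the effect and leave the experiment underpowered.

In cultured cortical neurons, this cleavage nearly clears post-fusion complexes and shaft FRET, but boutons drop only from about 34% bound to 16%, probably because the active zone promotes binary complexes. Human neurons may differ, so run a pilot at near-endogenous acceptor expression and confirm cleavage by immunostaining. Expect silenced boutons to retain the untreated bouton-minus-shaft difference, or several points more. Until the pilot is in, plan for a fall of about 18 points instead of 34, which at equal variance needs roughly three and a half times as many coverslips.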